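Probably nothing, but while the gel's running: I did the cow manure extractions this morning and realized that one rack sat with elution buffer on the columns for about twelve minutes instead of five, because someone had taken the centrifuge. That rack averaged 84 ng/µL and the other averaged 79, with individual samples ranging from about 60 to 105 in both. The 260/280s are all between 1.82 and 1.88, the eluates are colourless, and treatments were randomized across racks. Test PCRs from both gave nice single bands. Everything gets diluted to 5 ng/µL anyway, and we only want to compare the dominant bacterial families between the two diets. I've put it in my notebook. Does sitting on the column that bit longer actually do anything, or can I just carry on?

You can carry on. A longer wait in elution buffer just gives the DNA a little more time to come off the membrane, which can raise the yield slightly. Most of it is released in the first few minutes, and an extra seven won't damage it or change which bacterial families dominate.

The difference between 84 and 79 ng/µL is small beside the spread within each rack, and it disappears when you dilute. Your purity ratios and test PCRs are good, and randomizing the treatments protects the diet comparison anyway. The notebook entry is all this needs, so dilute to 5 ng/µL and process both racks together.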